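Normal-looking roots might persuade a hasty reader that an Arabidopsis mutant has enough of the hormone auxin. Yet mild deficiency hides on horizontal plates under unchanging light. On vertical plates, darkness followed by light brings out wandering roots and decaying tips, for unknown reasons.

Likewise, Syrian hamsters in cold, short days may show no hibernation for months if food is plentiful. Gradual rationing after cold acclimation brings it on much sooner, because shortage is a trigger. Both cases look negative when the revealing challenge is missing.

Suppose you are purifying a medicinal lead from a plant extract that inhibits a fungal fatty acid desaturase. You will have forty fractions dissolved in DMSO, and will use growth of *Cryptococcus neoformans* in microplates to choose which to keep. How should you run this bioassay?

Irreversible choices will rest on negative results, and easy conditions can produce those by leaving a weakness untested.

| Case | Easy condition | Challenge | What is missed |
|---|---|---|---|
| Seedlings | Flat plates | Upright, dark then light | Root defect |
| Hamsters | Ample food | Rationing | Hibernation |
| Fungus | Air | Host-like CO2 | Inhibition |

The match is one of logic only, but it warns that you could discard the active fraction.

A blocker of unsaturated fatty acid synthesis can look inactive against *C. neoformans* in air yet inhibit it in 5% CO2, probably through membrane remodelling. The evidence is narrow, so check your own material. Dilute each fraction twofold across paired plates of MOPS-buffered RPMI, without serum or Tween. Incubate one in each atmosphere at 35°C for 72 hours. Compare with DMSO controls from the same incubator, and keep fractions that are active in either.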